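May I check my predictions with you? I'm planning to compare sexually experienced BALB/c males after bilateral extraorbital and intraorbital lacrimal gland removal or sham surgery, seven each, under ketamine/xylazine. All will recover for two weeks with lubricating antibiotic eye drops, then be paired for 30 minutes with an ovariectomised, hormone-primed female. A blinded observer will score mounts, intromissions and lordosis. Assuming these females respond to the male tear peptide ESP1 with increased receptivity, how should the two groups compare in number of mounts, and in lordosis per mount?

The first thing I notice is that you're removing both pairs of glands, which should eliminate most ESP1 but also much of the tear fluid. Could sore eyes make the males sluggish enough to explain a difference? They would have to be impaired enough to court poorly. With two weeks of recovery and lubricating drops, that seems unlikely in experienced males, whose mating relies heavily on smell and touch. The shams share the anaesthesia and handling, and scoring lordosis per mount allows for modest differences in effort. Your mount counts would also reveal any real loss of vigour.

BALB/c males normally secrete ESP1, which the female picks up during facial contact and detects through her vomeronasal organ. Removing it should therefore chiefly change her response to being mounted.

So I'd predict broadly similar numbers of mounts in the two groups, but less lordosis per mount with the gland-removed males. Some lordosis should remain because the females are hormone-primed, and a smaller share of mounts will probably progress to intromission.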